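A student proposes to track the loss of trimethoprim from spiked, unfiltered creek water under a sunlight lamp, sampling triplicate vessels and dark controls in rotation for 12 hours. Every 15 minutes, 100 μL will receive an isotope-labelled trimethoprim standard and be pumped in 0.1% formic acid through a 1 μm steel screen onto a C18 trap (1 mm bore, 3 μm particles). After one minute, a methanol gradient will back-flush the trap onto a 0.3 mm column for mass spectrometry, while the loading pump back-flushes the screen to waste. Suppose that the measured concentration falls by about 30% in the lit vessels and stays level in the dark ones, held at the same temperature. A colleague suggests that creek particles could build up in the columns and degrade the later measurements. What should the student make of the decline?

Capillary chromatography with a trap was built around clean, filtered solutions, and it relies on almost nothing solid reaching the packed beds. Unfiltered creek water does not fully meet that condition. The screen catches larger particles and is cleared every cycle, but finer clay and colloids can pass it, lodge at the trap inlet and be back-flushed onto the narrow column. The colleague's mechanism is therefore real.

Its likely size is modest. Twelve hours gives about 48 injections, or roughly 5 mL of water, of which only the submicron solids get through. Any build-up would appear as rising pressure, shifting retention or broader peaks. To mimic the result, it would have to lower the ratio of trimethoprim to its labelled standard by 30%, and only in the lit samples. The two forms share trapping losses and ion suppression, and lit and dark samples pass through the same hardware in rotation. Level dark readings thus show directly that the measurement held up late in the run.

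The method also assumes that the analyte stays in solution, whereas trimethoprim is partly cationic in creek water and can bind to sediment or be degraded by microbes. The dark vessels contain the same particles and organisms at the same temperature, however, and show no loss. Light would have to increase sorption enormously to remove nearly a third of this fairly polar compound, which is unlikely at ordinary suspended-solids levels.

The student should read the decline as real, light-driven loss of trimethoprim. If it is first order, 30% in 12 hours corresponds to roughly 0.03 per hour, or an extrapolated half-life of about 23 hours under this lamp in this water. Reaction with species generated by illuminated organic matter is a likely contributor, since trimethoprim absorbs sunlight weakly, although a lit pure-water comparison would be needed to separate direct from indirect photolysis. Particle build-up is a matter of column maintenance and does not undermine the conclusion.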